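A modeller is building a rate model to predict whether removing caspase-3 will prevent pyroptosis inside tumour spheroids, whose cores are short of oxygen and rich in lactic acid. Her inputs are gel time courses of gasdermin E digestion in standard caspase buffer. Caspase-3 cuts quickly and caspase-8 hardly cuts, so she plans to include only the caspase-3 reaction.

Lactic acid can acidify those cells, so her constants may not apply. Well below Km, intact substrate follows dS/dt = −kES, where E is active enzyme concentration and k is kcat/Km. Integrating gives k = −ln(1 − f)/(Et) for fraction cleaved f at time t. Because k depends on pH, she should measure it at 7.4, 7.0 and 6.5, then use the value matching measured intracellular pH. Caspase-8 cuts caspase-3's site, Asp270, considerably better at 6.5 and apparently bypasses caspase-3 in acidified cells. That evidence is sparse and qualitative, but her prediction could reverse.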